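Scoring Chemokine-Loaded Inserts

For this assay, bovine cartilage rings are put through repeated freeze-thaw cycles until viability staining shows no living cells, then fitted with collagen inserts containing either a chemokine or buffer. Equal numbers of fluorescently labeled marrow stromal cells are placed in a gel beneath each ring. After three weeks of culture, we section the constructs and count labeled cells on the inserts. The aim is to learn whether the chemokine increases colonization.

Insert counts can mislead when living cartilage erodes in culture and apparently releases its own chondrocytes, making a matrix-protecting treatment look like a poor recruiter. Reports of that effect are mixed, so check counts against surface erosion when using live explants. These rings contain no living cells, and every counted cell comes from an equal, external supply. Compare the counts directly.

1. Code the slides and sample the same positions in each construct, so that expectation and section depth do not bias the result.
2. Count labeled cells on and within the insert separately, because attachment and penetration are different outcomes.
3. Average the sections from each construct, since they are not independent replicates.
4. Compare chemokine with buffer within each stromal cell donor, because donors differ in how readily their cells migrate. Report the difference across donors with a confidence interval.
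5. Read a higher count as greater colonization, bearing in mind that it includes both arrival and division. No erosion adjustment is needed, because a dead ring has no viable chondrocytes to release.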